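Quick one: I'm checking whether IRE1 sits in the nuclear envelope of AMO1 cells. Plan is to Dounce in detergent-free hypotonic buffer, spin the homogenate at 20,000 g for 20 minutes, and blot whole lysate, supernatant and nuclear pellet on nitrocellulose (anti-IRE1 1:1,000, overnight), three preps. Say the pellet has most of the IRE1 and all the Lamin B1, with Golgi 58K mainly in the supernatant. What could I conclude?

The thing to work out is what else lands in that pellet. Nuclei come down at roughly 600–1,000 g in a few minutes. Spinning the whole homogenate at 20,000 g for 20 minutes also collects unbroken cells, mitochondria and much of the ER, particularly large rough ER fragments. Without detergent, ER attached to the outer nuclear membrane stays with the nuclei too.

That is enough to account for your whole signal. IRE1 is an ER transmembrane protein, and AMO1 is a secretory plasma cell line with extensive rough ER, probably far exceeding the nuclear envelope in area. You would expect most IRE1 in the pellet even if the envelope contained none.

Your markers don't resolve this. Lamin B1 shows that the nuclei pelleted, but says nothing about what came with them. Golgi 58K is a peripheral membrane protein with a soluble pool, so it can stay in the supernatant while plenty of membrane sediments, and it doesn't track ER in any case.

You could conclude only that IRE1 is in the sedimentable fraction, as expected for an ER protein. Some may well be in the nuclear envelope, but this blot wouldn't show it. For a better fractionation, collect nuclei at about 800 g, wash them, pass them through a dense sucrose cushion, and compare IRE1 with calnexin or Sec61 and an envelope membrane protein such as emerin or SUN2. Because the outer nuclear membrane also carries ordinary ER proteins, look for enrichment of IRE1 relative to those ER markers. To establish location directly, use immunogold electron microscopy with an IRE1 knockout or knockdown control. Super-resolution imaging with Lamin B1 and an ER marker would help, whereas an ordinary confocal rim could just be adjacent ER.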